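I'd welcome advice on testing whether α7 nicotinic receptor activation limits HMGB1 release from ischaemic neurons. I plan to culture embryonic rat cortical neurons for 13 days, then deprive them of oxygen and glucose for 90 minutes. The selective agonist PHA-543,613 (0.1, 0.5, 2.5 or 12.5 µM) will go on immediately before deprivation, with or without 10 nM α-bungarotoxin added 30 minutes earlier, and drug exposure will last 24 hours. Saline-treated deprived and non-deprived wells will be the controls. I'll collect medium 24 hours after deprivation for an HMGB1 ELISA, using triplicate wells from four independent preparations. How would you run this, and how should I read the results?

The comparison depends on what happens to the medium. Deprivation requires washes and a change of solution, which remove accumulated HMGB1 and can themselves injure 13-day neurons. Give non-deprived wells identical changes with glucose present, and use the same recovery medium and volume throughout. Include agonist and toxin in each replacement solution, or the intended 24-hour exposure will end at reoxygenation. Save the deprivation buffer too, since early release could differ between treatments. Prepare ELISA standards in recovery medium, preferably serum-free. With that handling, these errors should largely cancel.

Toxin wells also differ by more than blockade of your drug, because α-bungarotoxin removes any basal α7 activity from choline or other ligands. I expect that effect to be small, but a deprived, toxin-only group will measure it. Binding at 10 nM is slow, yet 30 minutes should give substantial, persistent blockade. Incomplete reversal at 12.5 µM agonist would be less informative than reversal at lower doses.

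The largest interpretive issue is that dying neurons leak HMGB1. After 90 minutes of deprivation and a day of recovery, leakage will probably supply much of your signal. That would still answer whether activation limits release, but would not establish a specific effect on secretion. Measure LDH in the same medium and count surviving neurons.

I would run your design with those additions, spinning debris out of the medium and comparing treatments within each of the four preparations. Expect deprivation to raise HMGB1. A reduction with agonist that toxin reverses, with little effect of toxin alone, supports α7-mediated limitation of release. If LDH falls in parallel, read it as neuroprotection; a disproportionate HMGB1 fall would suggest additional control of release. The dose response may flatten or turn back because α7 desensitises, so a weaker top dose would not undermine the result.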